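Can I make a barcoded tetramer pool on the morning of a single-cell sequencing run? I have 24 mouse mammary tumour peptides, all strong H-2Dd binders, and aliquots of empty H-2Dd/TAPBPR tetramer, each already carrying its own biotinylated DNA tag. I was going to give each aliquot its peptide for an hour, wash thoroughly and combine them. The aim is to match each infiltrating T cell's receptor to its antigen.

Begin at least a day earlier. TAPBPR holds the H-2Dd groove open, and even strong binders are slow to displace it. After an hour, chaperone will still be riding on your tetramers, where no amount of filtration removes it. You could need roughly two and a half times as much reagent for half-maximal staining. Leftover TAPBPR also catalyses exchange, so peptides could move between pooled tetramers and stop matching their tags.

Give each aliquot peptide at ten times its molar MHC monomer content, **overnight at 4 °C**. Don't count on warmth or extra peptide as a shortcut. Next day, block with a tenfold biotin excess for one hour at room temperature. Wash each separately on a 100 kDa spin filter with about 1,000 volumes of PBS.

Then run the retentates on SDS-PAGE with a no-peptide lane, and **pool only those that have lost TAPBPR**, at around 45–50 kDa. Stragglers need longer loading and a check that their peptide binds. The timing evidence comes from just one peptide, so inspect all 24.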